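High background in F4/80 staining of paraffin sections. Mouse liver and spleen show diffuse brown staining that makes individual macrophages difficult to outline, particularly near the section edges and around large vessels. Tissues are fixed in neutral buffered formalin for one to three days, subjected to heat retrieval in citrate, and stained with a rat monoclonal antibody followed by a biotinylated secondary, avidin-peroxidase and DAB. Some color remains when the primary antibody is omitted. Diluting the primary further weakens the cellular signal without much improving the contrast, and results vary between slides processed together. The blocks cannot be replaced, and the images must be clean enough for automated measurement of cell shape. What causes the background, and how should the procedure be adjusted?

The likeliest cause is endogenous biotin, which is abundant in liver and exposed by heat retrieval. Anti-rat secondary binding to mouse IgG probably adds to it, especially in spleen and around vessels. Replace the avidin system with a biotin-free, mouse-adsorbed anti-rat HRP polymer, which addresses both. Further dilution of the primary cannot remove background that appears without it.

To confirm the source, run three adjacent sections through retrieval without primary, giving them DAB alone, avidin-peroxidase plus DAB, or the complete detection system. Color first appearing in these indicates peroxidase, biotin or secondary binding, respectively. Include an unstained section, since splenic hemosiderin is already brown. Optimize on spare, similarly fixed tissue where possible.

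Quench peroxidase with 3% hydrogen peroxide for 10 to 15 minutes, then block for 30 minutes in 5% serum from the secondary's host species. Retitrate the primary overnight at 4°C, bracketing the original dilution, and wash three times for five minutes in TBS with 0.05% Tween 20. If the existing kit must be used, add sequential avidin and biotin blocks after retrieval, 15 minutes each, and use a mouse-adsorbed secondary.

Dark edges and variation within a run suggest drying or uneven reagent coverage. Use fresh xylene, a humid chamber and generous volumes, keep the barrier pen line well clear of the tissue, and time DAB identically for every slide. Fixation differences may explain variation between blocks, so compare citrate with proteinase K (about 20 µg/mL for 5 to 10 minutes) on briefly and extensively fixed samples. Clones BM8 and CI:A3-1 often respond well to digestion.

If background persists, switch to a rabbit monoclonal such as D2S9R with an anti-rabbit polymer. A red alkaline phosphatase chromogen helps when pigment interferes. For measurement, cut at 3 to 4 µm, counterstain lightly and exclude edges by a fixed margin. Red pulp macrophages touch one another even in clean preparations, so stained area is more reliable there than individual shape.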